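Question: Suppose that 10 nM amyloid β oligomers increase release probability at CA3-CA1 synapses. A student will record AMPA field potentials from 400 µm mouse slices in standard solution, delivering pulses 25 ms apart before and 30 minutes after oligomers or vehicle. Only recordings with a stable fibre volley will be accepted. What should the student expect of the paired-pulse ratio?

Model answer: Recruiting different numbers of axons over time would confuse the comparison, but the fibre volley criterion guards against that.

Any prediction depends on the second signal being measured by a sensor that has just handled the first. A ratio removes a sensor's sensitivity only when that sensitivity is equal for both readings. If the sensor tires between them, and a treatment changes how much it tires, the ratio shifts for reasons unrelated to the signal.

Greater release alone should lower this ratio. But suppose the first pulse ordinarily desensitizes some AMPA receptors, trimming the second response. If oligomers have already desensitized those receptors, less trimming occurs and the ratio is pushed back up. The student could then overlook a real increase. This mechanism has not been replicated, and laboratories disagree about whether the trimming normally happens, so it must be tested in these slices.

The ratio may therefore fall or stay level, and a level ratio would not rule out changed release. The student should rely on FM1-43 unloading or pHluorin imaging, at this exact dose, since 400 nM can reduce release instead.

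A supporting experiment is to block desensitization with 100 µM cyclothiazide in both groups, wait at least 10 minutes, and then record baseline and treatment. Time-matched slices without cyclothiazide will reveal the drug's own effect. If masking operates, oligomers should now lower the ratio and enlarge the first response.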